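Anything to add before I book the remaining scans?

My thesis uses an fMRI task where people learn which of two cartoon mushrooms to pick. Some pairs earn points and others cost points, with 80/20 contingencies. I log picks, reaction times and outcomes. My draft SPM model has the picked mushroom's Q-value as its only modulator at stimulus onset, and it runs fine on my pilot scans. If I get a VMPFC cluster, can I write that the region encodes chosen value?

**Best answer:** Not from that design, because you would get the same cluster if VMPFC tracked how sure people felt. High-Q picks tend to be confident picks, and you haven't measured confidence.

Before booking, insert a screen after every pick and before its outcome: "How likely is it that you took the better mushroom?" Use a 50–100% slider with a random starting point. Your current logs won't do the job. For instance, people tend to feel a few percentage points surer when pursuing gains than when avoiding losses, even at equal accuracy.

In SPM, put all stimulus onsets into one condition and give it two modulators, chosen Q and the rating. Turn orthogonalisation off, or whichever comes first gets the shared variance. Z-score each within subject and run, keeping earning and losing pairs together, so the betas share a scale. Model the slider period separately.

Take both betas from an independent VMPFC region, test each, and run a paired t-test between them. If Q holds up, you can write "value coding beyond confidence". If it doesn't, avoid writing "no value coding", since ratings might simply capture internal value better than your model does.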